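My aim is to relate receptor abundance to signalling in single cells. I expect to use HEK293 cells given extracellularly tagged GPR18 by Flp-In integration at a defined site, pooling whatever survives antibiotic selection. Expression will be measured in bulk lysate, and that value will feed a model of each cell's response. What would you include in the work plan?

Include a per-cell stain. GPR18 levels in selected HEK293 Flp-In pools run from undetectable to high, so a shared value exaggerates how many cells have appreciable receptor and shortchanges the brightest.

Stain the pool beside untransfected parental cells, which establish the detection cutoff, and use flow cytometry. Keep cells live and chilled if the model concerns surface receptor, or permeabilise them for total receptor. A tight positive peak permits the average, while signal near background throughout calls for better detection.

Otherwise, try modelling the measured distribution first. Subtract background, set anything below zero to zero, resample, and scale the mean to 1. Use these relative units because GPR18 lacks an established, validated binding ligand.

"Can I count on that to make the predictions right?"

No. It supplies realistic receptor levels, but it is not a proven fix for your signalling predictions. Co-stain receptor and a signalling readout, analyse positive and negative cells separately, and compare each group with the model. Put that co-stain in your first experiment.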